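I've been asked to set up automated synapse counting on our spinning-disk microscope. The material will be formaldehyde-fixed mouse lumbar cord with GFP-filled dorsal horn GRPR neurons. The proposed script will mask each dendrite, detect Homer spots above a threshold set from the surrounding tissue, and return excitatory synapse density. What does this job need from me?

I need a different label before I need code. Many synapses on these cells are very dim for Homer, so a threshold taken from their brighter neighbours will probably discard them. Lowering it risks counting noise.

I'll request Cre-dependent viral PSD95-tagRFP with the fill, since it shows sites Homer barely marks. Nobody has compared their counts, and overexpression might change synapses, so I'll check spine density against fill-only tissue. My script will take double-labelled dendrites, detect tagRFP spots, and only then test for apposed glutamatergic boutons.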